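In quantitative assays of the plasmid-expressed retrotransposon Tf1 in fission yeast, a frameshift that removes integrase roughly halves recombination of the element's DNA copy (cDNA), whereas elements with stable but catalytically dead integrase keep about two-thirds of normal recombination. Both disrupt integration. If you use recombination to judge whether a host mutation blocks integration or an earlier step, treating these controls as interchangeable is therefore a mistake: a mutant can match the frameshift yet fall short of dead integrase.

The likely explanation is that integrase protein promotes recombination without catalysis, although differences between reporter constructs could contribute to the gap.

To choose your baseline, run wild type, the frameshift and an active-site mutant together, with one reporter and at least three independent isolates each. Confirm that both mutants transpose at background level and that the active-site mutant has normal integrase levels. Induce for four days in liquid and count recombinants per viable cell. This reveals roughly twofold drops that replica-printed patches miss.

If the two mutants match, the frameshift is adequate. If the active-site mutant is reproducibly higher, use it as the baseline. One workable recipe, not known to classify host mutants better, averages three active-site mutants and excludes strains below 60% of wild type. Set your own cutoff from your replicate scatter. A low score calls for measuring cDNA and does not prove an earlier defect.

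Passing does not establish normal expression, so immunoblot integrase and the structural protein Gag in every candidate. A workable rule is to set aside strains with either down twofold or more.

In hosts lacking rhp18 or pht1, recombination above the frameshift level also requires integrase. However, a drop with the frameshift cannot show a noncatalytic effect, because it also removes any residual integration events counted as recombinants. To tell these apart, test the active-site mutant in that host too. Staying above the frameshift indicates a noncatalytic contribution, while matching it points to catalysis.

The gap isn't established for other Tf1 expression systems or the related Tf2, so run the same comparison there. The budding yeast elements Ty1 and Ty3 need integrase to make cDNA, so include catalytic controls and measure their baselines afresh.

In Tf1, keep the frameshift for yes-or-no transposition assays, first-pass patch screens for gross recombination loss, and measuring everything that depends on integrase. Before calling a host defect integration-specific, compare both controls and use the active-site baseline if it is reproducibly higher.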